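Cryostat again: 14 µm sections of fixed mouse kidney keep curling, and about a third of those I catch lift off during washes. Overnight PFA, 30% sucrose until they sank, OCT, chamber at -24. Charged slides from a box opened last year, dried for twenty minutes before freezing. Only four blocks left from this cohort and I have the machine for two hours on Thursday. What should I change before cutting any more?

Cut warmer, use fresh slides and dry the sections longer. My bet is that the block is too cold, causing the curling, while old slides and short drying explain the losses. Your fixation and sucrose sound fine.

For the curling, try these in order:

- Set the chamber, and the specimen head if separately controlled, to -18 to -20 °C. Blocks need about 30 minutes to equilibrate, so put them in a -20 freezer before your slot. If sections wrinkle or smear, go two degrees colder.
- Fit a new blade and check that the anti-roll plate is clean, cold and unchipped, with its edge parallel to the blade and barely beyond it.
- If they still roll, leave a few millimeters of OCT around the tissue and guide that edge with a chilled brush while cutting slowly and steadily.

A quick test is to rest a gloved thumb on the block face for two seconds, with the wheel locked and blade guarded. If the next section lies flatter, it was too cold.

For the lifting:

- Open a new box of Superfrost Plus or equivalent, and keep the slides at room temperature so sections melt on flat.
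- Dry for one to two hours at room temperature before freezing. Before staining, let slides warm in their closed box, then dry another 30 minutes.
- Wash without shaking and never pipette directly onto tissue. If you use heat retrieval, try a longer incubation at 70 to 80 °C instead of boiling.

Before Thursday, try rescuing a few existing slides with 30 minutes at 37 °C and ten minutes in 4% PFA, if your antigen tolerates it. Borrow some Superfrost Plus Gold or gelatin-subbed slides as a fallback.

On the day, spend the first twenty minutes on a spare fixed block, then cut just one cohort block onto both slide types. If your schedule allows, save the other three until those sections survive a mock staining run.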